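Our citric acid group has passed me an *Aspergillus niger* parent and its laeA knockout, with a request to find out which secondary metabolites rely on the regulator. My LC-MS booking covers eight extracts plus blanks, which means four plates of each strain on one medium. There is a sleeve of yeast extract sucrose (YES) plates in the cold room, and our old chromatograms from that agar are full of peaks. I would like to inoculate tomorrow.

What I need is a plate on which losing LaeA matters. On YES, the knockout can go on making asperrubrol, atromentin and JBIR86, and I would wrongly cross them off. Those same compounds need LaeA on Czapek yeast autolysate (CYA) agar. Switching should cost me only a couple of detectable compounds, while staying could hide a large share of the differences.

I will pour CYA for all eight plates, grow them for seven days at 25 °C in darkness, and compare peak areas. My conclusions will say "on CYA."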